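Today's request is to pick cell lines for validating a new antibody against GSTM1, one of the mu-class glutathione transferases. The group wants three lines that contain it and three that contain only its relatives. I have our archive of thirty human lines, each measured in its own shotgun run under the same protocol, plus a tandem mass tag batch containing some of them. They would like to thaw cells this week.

I should choose both sets from the separate runs, using coverage and peptide abundance together. Lines lacking GSTM1 can still show several of its "unique" peptides. A two-peptide rule could hand me a false positive control and make a good antibody look useless, while a zero-peptide rule could reject every suitable negative.

I'll pool the residues covered by GSTM1-exclusive peptides across the archive, then work out what percentage each line covers. Against that I'll plot mean counts for non-overlapping exclusive peptides along the protein. If two clusters appear, positives come from the strong, nearly complete one and probable negatives from the faint, patchy one. I'll skip anything discordant, and any run where an abundant, universally expressed relative also drops.

The tagged batch needs different handling, because negative channels can display almost every peptide. I can only use it by comparing intensities with a known negative in that batch.

I don't know how often these calls err, and low expression can resemble deletion. I'll have the six lines checked by sequencing, since the untested antibody cannot confirm its own controls.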